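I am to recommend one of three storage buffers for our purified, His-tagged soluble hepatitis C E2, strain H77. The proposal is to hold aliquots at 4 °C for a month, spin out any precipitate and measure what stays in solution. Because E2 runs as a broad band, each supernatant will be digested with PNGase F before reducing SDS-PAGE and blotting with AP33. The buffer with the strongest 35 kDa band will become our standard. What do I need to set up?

The ranking depends on a band that I won't get. AP33 detects untreated soluble H77 E2 on a reducing blot, but it fails to detect the same protein after PNGase F, even though it needs no glycan to bind. All three buffers would look like failures, however well they preserved the protein.

The enzyme turns glycosylated asparagine into aspartate, and Asn-417 sits beside the residues AP33 contacts. That might spoil the epitope, but the explanation is unproven, and the digested protein could also transfer poorly. So I should test a replacement readout before the month is up. The His tag is my first candidate.

1. I will split fresh E2 into an untreated portion, a mock digest without enzyme and a PNGase F digest.
2. I will stain some of each on a Coomassie gel, expecting a shift from about 65 to 35 kDa. PNGase F also runs near 35 kDa, so I need a lane with the same amount of enzyme alone.
3. I will run two sets of the three samples on another gel and transfer it unstained.
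4. I will probe one set with AP33 and the other with anti-His.
5. If only AP33 misses the digested band, the failure is in recognition, and the tag is usable for digested samples. If both miss it while Coomassie shows E2, I will look at transfer before relying on either.

The buffer question doesn't actually require digestion, though. I can load equal volumes of undigested supernatant, integrate the whole broad band and compare it with a dilution series of starting material. I will rank the buffers that way, and add a tag blot of digested samples only if the pilot shows that it works.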